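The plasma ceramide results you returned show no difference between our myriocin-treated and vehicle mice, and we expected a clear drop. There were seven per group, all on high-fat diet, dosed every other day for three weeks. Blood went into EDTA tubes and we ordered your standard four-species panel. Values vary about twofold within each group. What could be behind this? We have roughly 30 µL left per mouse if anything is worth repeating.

My best bet is inadequate myriocin exposure, since effective dosing usually lowers plasma ceramides within three weeks. Check the dose against the usual 0.3 to 0.5 mg/kg intraperitoneally. Myriocin dissolves poorly, so look for precipitate and prepare doses fresh from frozen aliquots.

Twofold scatter with seven mice could also hide a 25% drop. Next time, use ten to twelve, take baselines, and bleed after a consistent four to six hour fast. Compare species individually too, since abundant C24:0 can dominate totals.

I'd spend the remaining plasma on sphinganine, dihydroceramides and sphingomyelins, after we confirm volumes and review the original QCs. Decreases would suggest the drug worked, while unchanged values point toward dosing. Frozen liver is more informative if you have it. Otherwise, run a one-week pilot with fresh drug and collect liver.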